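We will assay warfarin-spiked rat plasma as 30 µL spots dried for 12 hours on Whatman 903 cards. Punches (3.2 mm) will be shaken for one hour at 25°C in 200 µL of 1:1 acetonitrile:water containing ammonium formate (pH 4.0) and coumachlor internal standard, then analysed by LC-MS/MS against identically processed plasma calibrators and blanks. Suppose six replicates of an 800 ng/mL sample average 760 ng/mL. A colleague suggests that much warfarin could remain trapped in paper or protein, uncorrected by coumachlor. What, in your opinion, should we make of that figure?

The colleague is right that coumachlor, added in the solvent, cannot track warfarin's release from the dried spot. The calibrators do track it, however, because they undergo the same spotting, drying and extraction. If only 60% were released from both samples and calibrators, the calculated concentration would still be correct.

Trapping would matter only if the fraction retained differed between sample and calibrators, or varied with concentration or from punch to punch. There is little reason to expect much of that here. At 800 ng/mL, warfarin is about 2.6 µM, far below albumin's binding capacity. Its binding is noncovalent, and an hour of shaking in a large excess of 50% acetonitrile should disrupt that binding and dissolve the drug readily. Erratic release would appear as scatter among the six replicates, while a large sample-specific loss would pull their mean well below nominal. The observed shortfall is only 5%.

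The 760 ng/mL figure should therefore be accepted as 95% of nominal, comfortably within the usual ±15% accuracy limit, with no correction needed. It does not mean that 95% of the warfarin was extracted. Measuring absolute recovery would require comparison with blank extracts spiked after extraction, but this result does not depend on knowing it.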